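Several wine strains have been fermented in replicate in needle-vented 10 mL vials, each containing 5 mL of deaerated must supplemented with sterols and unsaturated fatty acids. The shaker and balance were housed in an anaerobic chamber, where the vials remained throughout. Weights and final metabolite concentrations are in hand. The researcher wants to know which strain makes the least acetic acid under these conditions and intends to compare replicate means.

Each measured concentration combines a strain's typical output, the influence of its vial, and assay error. Averaging estimates that output well provided the vessel introduces no unwanted influence.

In room air, shaking can introduce one, most likely oxygen uptake. Replicates then spread out, making a motionless 5 mL the most repeatable choice tested. Acetic acid usually declines if that volume is shaken, whereas a shaken 3 mL develops acetic acid and acetaldehyde far exceeding wine levels, despite mean CO2 curves like those of larger shaken vessels.

These vials, however, stayed in an anaerobic chamber. Oxygen transfer equals a mixing-dependent coefficient multiplied by the gap between saturation and dissolved concentrations. Both concentrations are essentially zero here, so faster mixing delivers no oxygen.

The ordinary analysis therefore applies. Confirm residual sugar below 1.5 g/L, calculate each strain's mean and standard error (standard deviation / √n, for n vials), and compare strains by analysis of variance with Tukey's test. Small-vial repeatability varies from lab to lab, so inspect the replicate spread as usual. The shaking gives no reason to repeat this experiment.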